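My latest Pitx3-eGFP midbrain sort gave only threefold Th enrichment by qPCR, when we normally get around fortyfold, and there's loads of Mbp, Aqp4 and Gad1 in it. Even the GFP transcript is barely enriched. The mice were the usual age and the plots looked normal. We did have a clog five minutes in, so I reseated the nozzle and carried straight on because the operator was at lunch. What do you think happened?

Most likely the drop delay was wrong after you reseated the nozzle. Reseating can move the droplet breakoff, so the sorter identifies the right cells but charges the wrong drops. The plots look normal because detection happens upstream, while the tube receives random cells and debris. Poor GFP enrichment alongside glial and GABAergic markers fits that well.

Less likely, a residual clog sprayed waste into your tube, or an unusually myelin-rich prep carried over debris and free RNA.

For the next attempt:

1. Tell the operator what happened and compare any saved breakoff settings from before and after the clog. A shift would support the diagnosis.

2. Have the nozzle cleaned, check for tight side streams, and recalibrate the delay with beads.

3. Sort a few hundred GFP cells into buffer and reanalyse them, aiming for over 90% purity among intact cells. If purity is good but Mbp stays high, add myelin removal and a wash.

4. Reduce clogs with DNase, a 100 µm or larger nozzle, and 40 µm filtration just before loading.

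5. After any clog, remove the collection tube immediately, recheck the delay and resume into a fresh tube, which protects what you have already collected.

I wouldn't sequence this sample, although the first five minutes may be usable if collected separately. Ask the operator to teach you the delay check, as it takes only minutes.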